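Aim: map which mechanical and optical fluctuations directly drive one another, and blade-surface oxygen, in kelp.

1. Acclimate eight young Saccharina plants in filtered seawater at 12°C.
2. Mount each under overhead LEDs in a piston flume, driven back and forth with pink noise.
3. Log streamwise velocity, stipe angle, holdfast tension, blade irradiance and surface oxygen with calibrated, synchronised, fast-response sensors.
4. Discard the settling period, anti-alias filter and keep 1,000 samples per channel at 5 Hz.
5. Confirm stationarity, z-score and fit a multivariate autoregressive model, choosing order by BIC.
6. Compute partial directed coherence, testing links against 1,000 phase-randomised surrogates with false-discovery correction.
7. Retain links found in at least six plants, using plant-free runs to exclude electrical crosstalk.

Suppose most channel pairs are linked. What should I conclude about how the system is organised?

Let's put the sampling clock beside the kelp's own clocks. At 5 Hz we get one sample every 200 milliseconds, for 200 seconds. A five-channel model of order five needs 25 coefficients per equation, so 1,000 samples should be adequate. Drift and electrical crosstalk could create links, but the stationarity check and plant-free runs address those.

Can a linear model represent these couplings, though? The flow reverses, yet tension rises and the oxygen boundary layer thins on both strokes. Both follow something like speed or velocity squared, which a linear fit to signed velocity cannot capture. Other channels can then stand in for the missing term, so tension might appear to drive oxygen merely because it reports speed. Such false links can beat the surrogates, since phase randomisation destroys proxy relationships too, and recur in every plant, since all share the same physics.

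I would therefore distrust the whole map and conclude nothing yet about organisation. Findings on how badly nonlinearity inflates these networks are mixed, so check it here in two steps.

First, reanalyse the recordings with partial mutual information on mixed embedding (PMIME), a nonlinear conditional measure, allowing lags that cover oxygen's response, initially 25 samples. For each target, keep adding the most informative lagged variable until the gain is insignificant. A much sparser network would suggest spurious linear links, although PMIME can itself fail when coupling is confined to frequency bands.

Second, simulate about 100 sparse five-channel datasets each with linear, quadratic and band-limited couplings, matching your spectra and 1,000 samples. Run both analyses and count false and missed links. Interpret kelp links only from a method that recovers the known structure, and otherwise report them as unresolved.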